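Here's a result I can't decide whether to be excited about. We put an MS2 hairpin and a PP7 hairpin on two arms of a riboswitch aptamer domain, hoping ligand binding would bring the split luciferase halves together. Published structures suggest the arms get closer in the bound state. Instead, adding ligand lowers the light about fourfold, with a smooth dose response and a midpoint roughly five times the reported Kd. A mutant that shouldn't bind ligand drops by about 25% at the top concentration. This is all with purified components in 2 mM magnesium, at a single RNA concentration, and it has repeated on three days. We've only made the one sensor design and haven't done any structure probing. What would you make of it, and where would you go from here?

Be cautiously excited, because this looks like a real turn-off sensor. Closer arms can still point the luciferase halves apart, even with flexible linkers, or binding may hinder a coat protein. A fivefold midpoint shift is plausible if the reporter favours the unbound shape, and the mutant's drop is too small to explain yours.

I'd go in this order:

- Titrate ligand against an unrelated two-hairpin RNA. A similar 25% drop means assay interference, while none suggests residual mutant binding.
- Repeat with fivefold less RNA. A lower midpoint suggests ligand depletion.
- Lengthen one arm by 2, 4, 6, 8 and 10 bp, adding two bases per pair. If the arm is rigid, each pair rotates its hairpin about 33 degrees, so this covers nearly a full turn. A flip to turn-on would strongly support geometry.

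If they all turn off, check coat protein binding by gel shift and folding by SHAPE, with and without ligand. A reproducible fourfold decrease is already usable.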